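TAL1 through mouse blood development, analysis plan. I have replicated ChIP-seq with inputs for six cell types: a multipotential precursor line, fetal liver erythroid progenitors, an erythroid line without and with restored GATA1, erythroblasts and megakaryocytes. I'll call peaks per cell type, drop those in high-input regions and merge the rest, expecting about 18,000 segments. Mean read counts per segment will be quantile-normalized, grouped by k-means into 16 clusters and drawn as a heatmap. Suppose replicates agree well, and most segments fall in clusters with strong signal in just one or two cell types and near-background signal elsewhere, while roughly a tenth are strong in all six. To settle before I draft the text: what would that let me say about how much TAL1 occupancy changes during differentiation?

A TAL1 molecule binds and leaves DNA continually, and where it lingers depends on accessible chromatin and partners such as GATA, LMO2, LDB1, RUNX and ETS proteins. As a cell matures, those partners and sites change, so extensive redistribution is plausible. Crosslinking captures a population average of this behaviour. Primary cells first undergo harvesting and enrichment, which could weaken some binding, but a short, cold preparation is unlikely to rebuild their enhancer repertoire. Cultured lines remain models of their stages, although the G1E-type comparison with and without GATA1 offers a test within one background.

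One concern is that k-means returns 16 clusters whatever the data contain. Changing that number would split or merge groups and move borderline segments, but it would not alter the underlying counts. To overturn the reading, the clusters would have to conceal broadly shared binding at thousands of segments, which is incompatible with strong signal in one or two cell types and near-background signal elsewhere.

Unequal ChIP efficiency could also make sites appear restricted, and quantile normalization cannot recover undetected binding. A weak ChIP, however, would mainly give a subset of the sites seen in stronger samples. It would not readily give different cell types their own reproducible strong sites while all six retain a common set. This could shift the proportions, but is unlikely to create the pattern.

The result would therefore support saying that TAL1 occupancy is extensively remodelled across these stages and lineages: most of the roughly 18,000 segments are strongly occupied in only one or two cell types, while about a tenth, roughly 1,800, are strongly occupied throughout. The fractions should be given as approximate, and the comparison described as one among primary populations and cell-line models. It concerns where TAL1 binds, since quantile normalization removes differences in the overall amount bound.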